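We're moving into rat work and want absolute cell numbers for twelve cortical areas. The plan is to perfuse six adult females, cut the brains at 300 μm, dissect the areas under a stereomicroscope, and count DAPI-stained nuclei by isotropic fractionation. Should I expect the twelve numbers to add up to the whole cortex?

Parts add up to a whole only if dividing it costs nothing. With hundreds of fragments, even a slight loss at each cut or transfer can become substantial without ever being visible.

That is probably why sectioned, microdissected mouse cortex sums to about 25-30% less than intact cortex. I suspect that your rat areas will also read low, but larger brains and thicker sections may change the amount, so don't borrow the mouse correction of about 1.4.

Measure your own by sectioning only one hemisphere per rat. Dissect the opposite cortex whole, with matching borders and white matter, and count it. The intact total divided by the summed areas gives that rat's factor, by which you multiply each area before averaging. Check that the six factors are similar, and state that the correction assumes symmetric hemispheres and equal proportional loss across areas.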